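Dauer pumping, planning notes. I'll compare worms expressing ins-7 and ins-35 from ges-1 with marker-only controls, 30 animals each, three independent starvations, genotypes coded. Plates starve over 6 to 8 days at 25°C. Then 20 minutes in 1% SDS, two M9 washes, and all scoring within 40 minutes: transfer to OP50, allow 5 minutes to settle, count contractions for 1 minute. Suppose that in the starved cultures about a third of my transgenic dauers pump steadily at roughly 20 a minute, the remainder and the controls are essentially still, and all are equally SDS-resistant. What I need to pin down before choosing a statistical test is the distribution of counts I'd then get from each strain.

Controls should pile up at or near zero. Transgenics should be bimodal: roughly 20 of each 30 near zero and 10 around 20 contractions a minute. Their mean, about 7, would describe hardly any animal.

Could the OP50 be triggering faster recovery in the transgenics? Recovering dauers take a few hours to resume pumping, whereas mine spend six minutes on food and are scored within about an hour of entering SDS. Even considerably accelerated exit would be too slow, so the counts should reflect their state in culture.

I'll compare the proportion pumping with an exact Cochran–Mantel–Haenszel test, stratified by starvation, and report rates among pumpers separately.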